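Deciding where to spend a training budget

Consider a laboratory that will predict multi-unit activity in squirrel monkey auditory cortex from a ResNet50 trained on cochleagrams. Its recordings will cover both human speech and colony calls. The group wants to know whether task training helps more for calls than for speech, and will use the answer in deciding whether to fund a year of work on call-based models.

The funding decision rests on a difference between two training benefits, each measured from an untrained reference. A reference that is unusually poor for one class of sound will make training seem especially valuable for that class.

Shuffling a trained network's weights creates just this problem. For this architecture and these responses, a shuffled network predicts worse than a re-initialized one, and the gap is much wider for monkey vocalizations. The error therefore survives when the speech benefit is subtracted from the call benefit. It can suggest a special gain for calls even where the two benefits are equal.

Begin by building a new copy of the architecture with its default initialization. Import none of the learned weights, biases or normalization statistics, and preserve the fixed preprocessing exactly. Making several copies with different seeds is a sensible precaution.

Next, fit one readout procedure, such as cross-validated ridge regression with time lags, to every layer of every copy and of the trained network. For each layer and sound class, calculate:

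Benefit = trained score − mean re-initialized score.

Then subtract the speech benefit from the call benefit, and examine how that contrast varies across seeds and recording sites.

Finally, fit a linear model to a strong spectrogram, so that the group can see what a much cheaper model delivers. Use a cochleagram of 211 filters spanning 50 to 8000 Hz, with 87.5% overlap, downsampled to 20 Hz. A mel alternative needs log-scaled amplitudes, without which it is greatly weakened.

The shuffling penalty is known for the cochleagram ResNet50 in squirrel monkeys. Whether it carries over to transformers, recurrent networks or waveform models is unsettled. The laboratory should count a larger benefit for calls in favor of the project only if it appears against the re-initialized reference.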